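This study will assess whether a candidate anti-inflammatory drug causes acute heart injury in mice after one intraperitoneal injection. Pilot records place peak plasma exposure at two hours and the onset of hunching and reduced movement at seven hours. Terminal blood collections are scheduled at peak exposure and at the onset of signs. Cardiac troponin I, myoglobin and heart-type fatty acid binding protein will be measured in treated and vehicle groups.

Sampling at peak exposure and at first illness is the conventional design, and it can fail when signs take days to appear, because markers may rise and subside between the bleeds. Such models need collections near 24 and 48 hours. These mice show signs at seven hours, so there is no days-long gap to cover, and we will proceed as scheduled.

1. We will bleed treated and vehicle mice identically from the vena cava at two and seven hours.
2. The primary analysis will compare troponin between treated and control groups at each time, reporting the difference with a confidence interval.
3. The other two markers will count as supporting evidence, since they can also come from skeletal muscle.
4. We will retain heart tissue in glutaraldehyde for electron microscopy. Normal routine sections will not cancel a troponin rise.

Experience with marker timing varies among laboratories, so the analyst should check the direction of change between our two collections. Any negative finding will be stated for those hours only.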